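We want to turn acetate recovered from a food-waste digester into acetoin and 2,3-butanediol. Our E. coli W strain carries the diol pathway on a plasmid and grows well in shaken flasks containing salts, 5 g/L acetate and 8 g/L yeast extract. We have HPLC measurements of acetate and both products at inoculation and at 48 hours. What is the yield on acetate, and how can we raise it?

Start with where the product comes from. Let P be acetoin plus butanediol, summed because they interconvert. Then P = B + Y × A, where B is the product made without acetate, A is the acetate consumed and Y is the net yield.

The obvious ratio, P/A, equals Y + B/A. A matched acetate-free culture measures B, giving Y = (P − B)/A.

With this much yeast extract, however, B can be nearly all of P. Subtraction then correctly returns almost zero. Raising Y requires a medium that supports both growth and conversion, which leads to these steps.

1. Replace the broth with well-buffered mineral medium containing trace metals, 5 g/L acetate and a single dose of 0.88 g/L aspartate. This change matters most.
2. Add vitamins, in mg/L: thiamine 4.5, nicotinic acid 7.5, pantothenate 6.8, pyridoxine 1.75, riboflavin 0.53, biotin 0.075 and folate 0.05.
3. Compare your host with a derivative lacking ldhA and adhE, which is preferable even with good aeration.
4. Inoculate washed cells at OD600 0.5 and grow at 30°C.
5. Titrate aspartate, including zero, with and without acetate. Keep the smallest dose that preserves P − B.
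6. Double that dose and confirm that B rises while P − B holds steady. Check that production continues after aspartate is exhausted.
7. For higher titers, hold pH near 7 and pulse acetate alone back to 4 g/L.

Expect roughly 0.05 g/g in flasks, against a theoretical ceiling of about 0.37 g/g. The derivation assumes that acetate leaves B unchanged, which has not been verified by isotope tracing, so step 6 is an important check. Why aspartate helps is unknown.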